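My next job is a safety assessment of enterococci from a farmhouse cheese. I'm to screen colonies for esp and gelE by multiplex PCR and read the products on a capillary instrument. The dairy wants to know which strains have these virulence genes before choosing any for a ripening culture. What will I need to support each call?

Above all, I need copies per genome. I'll run qPCR for each target, normalize to a single-copy gene, and compare with a verified carrier.

In coagulase-negative staphylococci, enterotoxin templates a thousandfold or more below carrier levels give correctly sequenced products, and some traces outlast five single-colony passages. Restreaking and amplicon sequencing therefore might mislead me here too. Nobody has promised me a clean qPCR split in enterococci, so I'll check ambiguous strains by genome sequencing.

I'll list a gene as carried only if it reaches carrier abundance or appears in the genome.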